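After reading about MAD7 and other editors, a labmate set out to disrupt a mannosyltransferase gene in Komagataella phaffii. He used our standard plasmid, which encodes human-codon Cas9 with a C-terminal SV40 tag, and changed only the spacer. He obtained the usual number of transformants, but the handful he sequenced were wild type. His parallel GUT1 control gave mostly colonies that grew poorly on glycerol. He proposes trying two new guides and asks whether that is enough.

His plan is sound. The SV40 nuclear localization signal deserves suspicion when a plasmid for this yeast has been converted to MAD7 and edits poorly even at an easy locus. In that case, switching to the host's Set7 signal can improve disruption roughly tenfold, and signals should be compared together with coding sequences. His nuclease, however, is Cas9, which works well with SV40 here. The GUT1 control also shows that it reaches the nucleus and cuts, so there is no reason to retag or recode it.

The likely explanations are a weak guide or too small a sample. He should choose two new spacers early in the coding region, check them against his strain's sequence, and transform again with the same control. He can then amplify the target from several colonies per guide and sequence for frameshifts. If a guide gives frameshifts in 30% of colonies, nine colonies provide at least a 95% chance of finding one. Should several guides fail, he should consider whether losing this gene impairs survival.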